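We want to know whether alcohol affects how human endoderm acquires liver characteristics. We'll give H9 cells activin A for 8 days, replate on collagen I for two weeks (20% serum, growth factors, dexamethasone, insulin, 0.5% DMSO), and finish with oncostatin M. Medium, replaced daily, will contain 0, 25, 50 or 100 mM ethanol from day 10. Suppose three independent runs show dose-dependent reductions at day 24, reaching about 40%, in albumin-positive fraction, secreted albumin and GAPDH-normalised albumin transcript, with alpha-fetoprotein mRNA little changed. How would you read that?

The first thing to consider is whether your treated wells simply contain fewer living cells. Two weeks at up to 100 mM ethanol could cause some loss, which would lower secreted albumin per well. But general cell loss cancels out of both the positive fraction and the normalised transcript. Killing would have to be strongly selective: taking a culture from 50% to 30% positive, for example, means losing over half the albumin-positive cells while sparing the rest. Since these immature cells commonly also express alpha-fetoprotein, that should pull its transcript down too, and it barely moves.

Ethanol might also alter GAPDH, so that normalisation fails to cancel input differences. However, GAPDH would need to rise about 1.7-fold, which would depress normalised alpha-fetoprotein equally and would explain neither protein measurement.

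Evaporation makes exposure fall between feeds and can transfer a little ethanol into neighbouring controls. That makes your doses nominal, but would tend to shrink the difference rather than create it.

I would read this as dose-dependent impairment of hepatic maturation, at least as reported by albumin. The cells retain an early, fetal liver-like character, but fewer progress to albumin production. Because exposure starts after activin treatment, the effect lies downstream of endoderm induction. Viable counts and another maturation marker would help describe its extent, but your three albumin readouts with preserved alpha-fetoprotein already support that interpretation.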